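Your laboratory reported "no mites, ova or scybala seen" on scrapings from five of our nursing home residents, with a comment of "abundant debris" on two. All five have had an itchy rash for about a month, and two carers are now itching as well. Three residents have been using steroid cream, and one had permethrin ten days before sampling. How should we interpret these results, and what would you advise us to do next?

Treat this as a probable scabies outbreak. Scrapings often miss the few mites present, permethrin lowers the yield, and steroids mask signs. Debris is not diagnostic, but can hide mites, and cut mite parts or hatched eggshells can be mistaken for it. Our report doesn't mention these fragments, so we will check whether they were looked for and reread any retained slides. Meanwhile:

1. Notify your health protection team and arrange prompt medical review, ideally with dermoscopy, checking for crusted scabies and reviewing the steroids.
2. Send fresh scrapings in mineral oil from several unscratched burrows, plus any crusts, without delaying treatment.
3. Treat all cases and exposed residents, staff and household contacts simultaneously with 5% permethrin, repeating after seven days. Oral ivermectin is an alternative. Crusted cases need both, with isolation and specialist advice.
4. Use gloves and aprons. Wash clothing and bedding at 60°C, or bag them for four days.

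Itching can persist for four weeks afterwards, but new burrows need reassessment.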